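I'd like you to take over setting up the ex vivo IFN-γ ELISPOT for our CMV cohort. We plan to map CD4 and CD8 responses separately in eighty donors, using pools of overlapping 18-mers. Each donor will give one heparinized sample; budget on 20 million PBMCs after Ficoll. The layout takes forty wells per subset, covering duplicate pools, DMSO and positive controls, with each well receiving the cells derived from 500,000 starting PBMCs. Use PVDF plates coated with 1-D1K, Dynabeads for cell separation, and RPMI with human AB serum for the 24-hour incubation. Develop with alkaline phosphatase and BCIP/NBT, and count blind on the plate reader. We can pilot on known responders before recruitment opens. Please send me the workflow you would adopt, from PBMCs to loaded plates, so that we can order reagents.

Forty wells at 500,000 starting PBMCs each consume all 20 million cells, so I first need to work out how to supply two subsets. Splitting the sample for reciprocal depletions would require 40 million. Keeping your layout means using both fractions from one separation, with essentially nothing spare.

Which bead should I use? Monocytes carry some CD4, so CD4 beads could remove presenting cells along with T cells. CD8 beads leave monocytes and B cells with the CD4 cells that need them. They also capture some NK cells, but the DMSO wells should reveal spontaneous secretion. Heparin is washed away, and a screened AB serum lot should contribute little background.

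The captured fraction needs more thought. Beads left attached could obstruct CD8 and interfere with spot imaging, so I would release them. However, DETACHaBEAD works through antibodies against mouse Fab, and 1-D1K is a mouse antibody. Carryover could block capture or bridge it to a mouse detection antibody, distorting only the CD8 wells. Purified CD8 cells can present peptide to one another, but 18-mers need trimming, and serum peptidases may only partly replace the missing monocytes. A mitogen control would not reveal that loss.

I would therefore incubate all the PBMCs with releasable CD8 Dynabeads in the cold, keep the unbound fraction as the CD4 readout, and detach the captured cells as the CD8 readout. Each fraction would be resuspended in 4 mL of AB serum medium and dispensed at 100 µL into forty coated, blocked wells containing pools or controls, without readjusting cell numbers, for the 24-hour incubation. My first precaution is to wash the released cells three times before plating. My second is to compare them with CD4-depleted PBMCs in the pilot, using larger draws and the actual 18-mers, before ordering in bulk. I am sure of the cell budget and moderately confident of CD8 sensitivity, with missed weak responses being the main remaining risk.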